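On the gut wall of a mosquito carrying malaria, you can count little round parasite cysts. It's tempting to score that insect as a future transmitter. But the parasites must still reach the salivary glands, and in the heat many infections never do, possibly because the cysts are cleared or don't burst.

Immunologists meet something similar. Give B cells the cytokine IL-13, and within minutes a relay protein, STAT6, is phosphorylated. Yet a truncated receptor, abundant in some people, allows that step while suppressing the later response. The mechanisms are unrelated, but both measurements are taken partway along a road that not everyone finishes.

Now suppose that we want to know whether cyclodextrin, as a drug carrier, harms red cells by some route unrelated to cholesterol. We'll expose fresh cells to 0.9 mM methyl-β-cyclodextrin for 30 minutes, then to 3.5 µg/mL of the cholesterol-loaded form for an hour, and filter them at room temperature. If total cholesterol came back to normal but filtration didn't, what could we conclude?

Notice where we've taken our measurement: at delivery, with everything afterwards assumed. Any failure beyond that point gets counted as a success. Total cholesterol is our cyst count, our early phosphorylation, and a properly reassembled membrane is the destination. We would announce that cholesterol had been put right, and convict the carrier of a second kind of damage.

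That verdict wouldn't follow. Red cells have tiny cholesterol-rich domains around their curved rim, and after this add-back those remain absent, and filterability remains low, even with content fully restored. Whether the one causes the other is unproven, but cholesterol is still a suspect.

So look at living cells, untreated, depleted and repleted. Label them with the cholesterol probe mCherry-D4, at 0.55 µM for 25 minutes at 20 °C, and count rim and central domains under the confocal microscope. If the rim is still bare, report that content recovered and organization did not.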